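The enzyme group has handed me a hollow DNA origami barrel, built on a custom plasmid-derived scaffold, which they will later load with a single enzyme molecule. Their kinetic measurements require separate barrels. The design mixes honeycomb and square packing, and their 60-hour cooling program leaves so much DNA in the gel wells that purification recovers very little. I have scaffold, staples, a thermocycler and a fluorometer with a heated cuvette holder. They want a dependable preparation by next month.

My first question is how much of those 60 hours the barrel spends folding. It could be only 1–4 hours, across a few degrees. After that, finished barrels would sit warm together, which seems mainly to produce multimers. I cannot treat a longer ramp as the cautious choice.

Nor can I guess the window from the design's complexity. Some multilayer objects fold above 60 °C and others in the fifties. Borrowing a 65 to 58 °C program could miss this one entirely, so I will measure it.

I will load the normal mixture, with 10 nM scaffold and 100 nM staples in their folding buffer, and set both monochromators to about 350 nm, correcting any offset. That gives me light scattering. Free staples scatter little, but a scaffold roughly doubles in mass as it collects them, so folding should give a clear rise.

After denaturing at 67 °C, I will descend 1 °C at a time and record for about 30 minutes per step. High readings at the start may just be bubbles. I need slow cooling data, because melting occurs higher and hurried cooling shifts the apparent window lower.

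The steps with large rises will become my program. Those that plateau promptly get 10–30 minutes, and those still climbing get about an hour. The whole run will be 15 minutes at 67 °C, those dwells, and a quick drop to 4 °C. I must resist adding a gentle tail, since that would restore the very hours I am trying to remove.

Scattering cannot tell barrels from clumps. I will compare both programs on agarose, looking at leading bands, slower bands and wells, then image extracted monomers. Unfinished barrels send me back to the window and dwells, while multimers mean trimming warm time below the window. Support for this approach comes from few designs, and some may need longer, so I will promise no particular yield.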